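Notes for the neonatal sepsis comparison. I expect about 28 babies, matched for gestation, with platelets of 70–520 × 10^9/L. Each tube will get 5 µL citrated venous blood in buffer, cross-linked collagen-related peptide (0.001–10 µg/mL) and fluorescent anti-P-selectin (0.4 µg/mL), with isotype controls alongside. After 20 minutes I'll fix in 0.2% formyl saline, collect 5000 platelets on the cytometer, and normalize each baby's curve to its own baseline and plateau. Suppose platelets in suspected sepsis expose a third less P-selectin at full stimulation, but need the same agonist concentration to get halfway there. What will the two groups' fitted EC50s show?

Let's follow P-selectin from the granule to the fitted curve. The agonist brings it to the surface, where some may be shed and some leaves the platelet gate on aggregates or leukocytes. That could remove the most responsive platelets, but in diluted, unstirred blood over 20 minutes the loss should be modest. Any constant fractional loss, including one from fixation, cancels when you normalize.

Next it has to capture antibody, and your sevenfold range of counts makes depletion worth checking. Assuming a 50 µL tube, you have roughly 8 × 10^10 antibody molecules. At roughly 10,000 copies per platelet, even your highest count supplies only about 2.6 × 10^10 targets, and soluble P-selectin in a few microlitres of plasma adds little. Antibody is therefore in about threefold excess at worst, and usually much more. It need not saturate its target, provided it labels a nearly constant fraction along the curve. Any flattening at the highest counts should be small beside the variation between babies.

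Finally, fluorescence becomes a number. Mean fluorescence scales with exposed P-selectin, and collecting 5000 platelets makes it independent of how many were in the tube. Percent positive discards the brightness information and can plateau before secretion does, so dimmer platelets could appear somewhat less sensitive. Fitting mean fluorescence avoids that. A response reduced to two-thirds at every dose is then divided by a range also reduced to two-thirds, and the factor cancels.

The two groups should show essentially the same fitted EC50, with overlapping normalized curves. That is the correct result, since their sensitivity is the same. The one-third deficit will appear only in the unnormalized, baseline-subtracted plateau fluorescence, so report that alongside the EC50.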